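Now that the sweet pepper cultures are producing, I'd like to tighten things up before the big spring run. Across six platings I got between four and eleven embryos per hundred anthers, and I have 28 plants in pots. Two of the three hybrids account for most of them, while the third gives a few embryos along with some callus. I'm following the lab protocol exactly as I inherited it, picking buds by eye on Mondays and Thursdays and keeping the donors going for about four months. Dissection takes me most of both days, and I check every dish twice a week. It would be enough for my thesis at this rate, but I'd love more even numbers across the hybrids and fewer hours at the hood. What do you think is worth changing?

Four to eleven embryos per hundred anthers is respectable for sweet pepper, so I'd leave the media and heat treatment alone. The lagging hybrid is most likely just a less responsive genotype, and the surest way to even things out is to give it about half your anthers.

The change most worth making is to calibrate bud picking for each hybrid. Spend an afternoon staining anthers from three or four bud sizes with DAPI or acetocarmine, looking for late uninucleate to early binucleate microspores. Petals about level with the sepals and purple anther tips are the usual signs, but they vary by genotype. Photograph the right buds beside a ruler and dissect only those that match.

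I'd also concentrate plating in the first four to six weeks of flowering, since older donors tend to respond less. Sow two batches a month apart and keep the fruit off. Apart from scheduled transfers, leave dishes alone for the first month except for a quick contamination check, then look weekly.

If the third hybrid still lags, try a few dishes on a double-layer medium, with liquid over charcoal agar, alongside your usual method.

Before sizing the spring run, check the ploidy of your 28 plants. Often half or more are haploid and need doubling, so fertile lines per hundred anthers is the figure to plan around.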